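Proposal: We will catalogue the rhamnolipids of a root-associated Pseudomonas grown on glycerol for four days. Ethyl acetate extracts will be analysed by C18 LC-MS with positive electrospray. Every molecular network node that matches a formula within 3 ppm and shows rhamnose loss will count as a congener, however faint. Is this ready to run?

Review: The catalogue equates what reaches the detector with what was injected, although an energetic step lies between them. Such steps can do more than their assigned job, turning one compound into a small family. Radiochemists meet this when heated fluorine labelling also converts some of an amino acid ester to its mirror image, probably through stray base.

Here the energetic step is ionisation, and the fragile linkage holds the sugar. Any new forms would lengthen your list, possibly crediting the strain with a class of products absent from the extract.

Electrospray can apparently add rhamnose as well as remove it. Mono-rhamnolipids can therefore yield di-rhamnolipid ions that satisfy both your criteria and form network nodes. Please revise before running. Overlay the chromatograms of every pair differing by 146.0579 Da, and count both only if each has its own peak, with the di-rhamnolipid normally earlier. List a weak, exactly coeluting heavier ion as a suspected artifact, without assuming it is the parent. Then inject pure mono-rhamnolipid at a similar concentration to see whether your source generates that ion.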